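A mouse geneticist seeing nearly normal RNA staining would naturally assume that a brain region had escaped receptor deletion. Yet many of its neurons may lack receptor currents. The stain is nonlinear, and expressing cells probably conceal their empty neighbours.

An immunologist can also miss a real change. Coating a protein densely with a chemical group lets B cells recognising that group dominate almost completely, so a mutation that increases dominance seems inert until the coating is thinned. Both readouts have stopped tracking the biology beneath them.

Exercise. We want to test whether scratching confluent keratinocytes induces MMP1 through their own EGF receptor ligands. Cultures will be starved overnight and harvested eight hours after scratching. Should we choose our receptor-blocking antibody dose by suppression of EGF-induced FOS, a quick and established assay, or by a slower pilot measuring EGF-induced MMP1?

Solution. The quick route assumes that two outputs decline together, although one may remain high on very little input. Receptors escaping the antibody could sustain MMP1 as the remaining neurons sustain the stain, falsely suggesting independence. That is only a suspicion here. Unlike the coating, the cells' own ligand cannot simply be dialled down, so we must adjust the blockade.

Take the slower route, because suppressing FOS cannot certify a dose for MMP1. Establish MMP1's eight-hour EGF curve down to baseline. Against a fully inducing dose covering plausible endogenous exposure, find a nontoxic antibody concentration that returns MMP1 near baseline. Trust a negative scratch result only alongside that successful control.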